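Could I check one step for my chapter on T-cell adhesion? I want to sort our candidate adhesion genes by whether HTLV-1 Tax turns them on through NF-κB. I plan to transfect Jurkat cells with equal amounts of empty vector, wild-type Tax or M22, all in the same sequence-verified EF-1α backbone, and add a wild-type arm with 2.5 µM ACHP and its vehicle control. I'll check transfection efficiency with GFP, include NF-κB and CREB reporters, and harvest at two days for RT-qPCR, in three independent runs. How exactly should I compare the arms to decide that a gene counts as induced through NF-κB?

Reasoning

What would the usual comparison be? I would call a gene NF-κB dependent if wild-type Tax raises it, M22 does not, and ACHP removes the rise. That assumes each arm contains similar amounts of Tax protein.

Do the controls secure that? Sequence verification rules out a cloning error. GFP covers delivery, and the vehicle covers solvent effects. None of them measures Tax. EF-1α should keep transcription fairly even, but it cannot guarantee equal protein.

Could Tax fall in both test arms? M22 carries two substitutions that could reduce its accumulation. ACHP looks like independent confirmation, but is it? Tax binds the IKK complex and is heavily modified while signalling. If NF-κB activity helps sustain Tax protein, both treatments would lower it. A gene driven through another pathway would then pass both tests. I can't be sure of that feedback, since labs have reported mixed results on it, but two days leaves time for it, and I consider it a serious risk.

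Would the CREB reporter reveal this? It might, since both treatments should spare CREB activation. But a saturated reporter could hide a substantial loss of Tax.

So I would compare arms at matched Tax protein, with two additions. First, immunoblot Tax in every arm at harvest. Second, run a wild-type plasmid titration, keeping total DNA constant with empty vector. Within each run, normalize Ct values to stable reference genes and calculate log fold changes over empty vector. Compare M22 with the wild-type dose giving the same Tax level. Compare ACHP with the matching vehicle-treated dose.

When does a gene count? Wild-type Tax must still induce it at those doses, and both M22 and ACHP must reduce that induction across the three runs. The NF-κB reporter should fall while CREB stays comparable. If lower Tax alone explains the drop, I would leave the gene unassigned.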